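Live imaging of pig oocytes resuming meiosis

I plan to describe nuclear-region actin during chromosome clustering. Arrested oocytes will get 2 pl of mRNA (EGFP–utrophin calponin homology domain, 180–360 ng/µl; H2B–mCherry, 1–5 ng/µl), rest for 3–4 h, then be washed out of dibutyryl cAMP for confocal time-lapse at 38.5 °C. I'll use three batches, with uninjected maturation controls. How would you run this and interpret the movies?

The reagent I'd look at hardest is the utrophin probe, because it can stabilise the filaments it labels and, at high expression, create nuclear bundles. Normal polar body extrusion wouldn't exclude that. However, you are injecting only about 0.4–0.7 pg of mRNA into roughly a nanolitre of cytoplasm, with a short expression period and no nuclear targeting signal. I'd expect faithful labelling in most cells, with trouble mainly in the brightest. The histone dose, at 2–10 fg, is unlikely to disturb chromatin.

Handling and illumination could also delay maturation. Dibutyryl cAMP arrest is reversible with thorough washing, but cumulus removal shifts timing, and lipid-rich pig cytoplasm scatters light, tempting you to raise the laser power. Denude the controls identically, choose nuclei near the coverslip, and keep some injected oocytes unimaged to separate injection effects from light damage.

I'd go ahead using the lowest dose that gives a clear signal. Take stacks every five minutes or so around nuclear envelope breakdown, with sparser imaging beforehand, and control pH and evaporation. Align movies to breakdown, then measure chromosome spread and local actin intensity relative to cytoplasm. Check that clustering time doesn't track probe brightness, and compare with phalloidin staining of uninjected oocytes fixed at matching stages. With that agreement, which I'd expect, you can read the movies as showing where and when actin assembles during clustering. Some brightening at breakdown may simply be probe entering the nuclear region, and showing that actin moves the chromosomes will need a perturbation such as latrunculin.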